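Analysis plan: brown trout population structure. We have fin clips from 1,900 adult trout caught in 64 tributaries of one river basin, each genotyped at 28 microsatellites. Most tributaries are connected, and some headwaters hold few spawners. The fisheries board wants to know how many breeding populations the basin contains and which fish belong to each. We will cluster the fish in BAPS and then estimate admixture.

The usual practice is to set the maximum number of clusters, K, somewhat above expectation and accept a repeatable answer. However, that maximum also limits how finely the starting partition divides the fish. Small, weakly differentiated populations can be absorbed at the outset in every replicate.

We will therefore first cluster the tributaries as groups, with ten runs at K = 30. Their best log marginal likelihood (logML) will be our benchmark. Any partition of tributaries is also a partition of fish, so with identical fish, loci and model, a lower individual-level score proves that the search missed the optimum.

We will then cluster individuals in replicate at maxima of 100, 300, 500 and 800, going higher if necessary, until logML reaches or exceeds the benchmark and stops improving. If our version permits, we will also start from the best tributary partition.

Admixture will be estimated from the highest-scoring partition, after comparing membership between routes and checking small clusters for siblings. We will report all maxima and both levels' scores, without claiming a global optimum.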